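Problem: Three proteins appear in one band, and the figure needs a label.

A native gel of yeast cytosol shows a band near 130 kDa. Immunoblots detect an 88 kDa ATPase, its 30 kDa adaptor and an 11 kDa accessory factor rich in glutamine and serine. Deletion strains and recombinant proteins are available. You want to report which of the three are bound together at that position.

Cause of uncertainty: The masses total 129 kDa, but that fit is weak evidence. The accessory factor's composition suggests disorder. Such a protein can make its complex run far above the summed mass, and can separately form oligomers that land in your band. The true trimer could be elsewhere in the lane.

Remedy: Find out where each candidate actually runs. Steps 2 and 3 matter most.

1. Write down every possibility, including the trimer, each pair, free subunits and self-oligomers.
2. Load each recombinant protein alone, at several dilutions, on native and SDS gels. Multiple native rungs that become one band in SDS point to self-association. Look for a rung near 130 kDa.
3. Assemble the candidate complexes, confirm what they contain and load them next to the cytosol. Keep them cold so that weakly held subunits stay on. Commercial markers cannot replace these standards.
4. Probe uncut lanes with all three antibodies and compare cellular and recombinant ladders. Set aside candidates whose standards run elsewhere. If you adapt this to membrane proteins, first match detergent and lipid or spike the standard into the extract.
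5. Examine deletion and rescue strains. Accessory-factor signal that stays at 130 kDa without the ATPase probably does not represent their complex. Measure rescue expression, since overproduction can generate oligomers.
6. Co-immunoprecipitate from those strains. Binding should come and go with the band you attribute to the complex.

Interpretation: If the ATPase–adaptor pair and an accessory-factor rung both match your band, while the trimer runs higher, label it as a probable mixture. Show contact only where binding and migration agree.

Limits: A match does not exclude additional partners, and disorder supplies no standard correction factor. Experience varies among labs, so confirm these effects with your own proteins and gels.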